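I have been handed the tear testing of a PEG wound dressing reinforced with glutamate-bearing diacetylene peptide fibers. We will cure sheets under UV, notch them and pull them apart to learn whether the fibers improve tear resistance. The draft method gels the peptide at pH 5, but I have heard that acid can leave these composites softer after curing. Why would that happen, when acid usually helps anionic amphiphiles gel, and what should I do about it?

The effect itself is established for one glutamate-bearing diacetylene amphiphile. It polymerizes strongly at pH 7, clearly less at pH 5 and very little at pH 9. Its irradiated PEG composites are about half as stiff at pH 5 as at pH 7.

Why acid weakens the reaction is unsettled. It might drive stronger assembly into a packing that reacts badly, or the peptide might simply clump or precipitate. I cannot conclude that gelation itself gets in the way. I do not need to resolve this to see that acid-cured sheets could sell our fibers short.

First I will check our sequence. I need 5 mM samples at pH 5, 7 and 9, and a pH 7 sample with the dressing's saline. All get 15 minutes under the same lamp, and I will compare how much absorbance they gain, integrated between 400 and 700 nm. If one is cloudy, I will dilute the lot equally and rerun them. If salt-free pH 7 wins, I will try adding saline after curing. Any condition with a clear gain at least as big stays on my shortlist.

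For the sheets, I will neutralize each component separately and mix before any UV. My starting recipe is 50 mM amphiphile in 10% (w/v) 20 kDa 8-arm PEG-DBCO, cross-linked with a lysine-bearing diazide peptide at 40 mM total azide, followed by 45 minutes at 365 nm.

Color cannot choose the final gel, especially if we change linkers, so I will measure the modulus before and after curing in the dressing matrix. I also need a fixed soaking time, because a day in PBS leaves the known composite with only about a quarter of its stiffness.

I am rewriting the method to start at pH 7, and will tear both fresh and soaked sheets alongside fiber-free controls.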